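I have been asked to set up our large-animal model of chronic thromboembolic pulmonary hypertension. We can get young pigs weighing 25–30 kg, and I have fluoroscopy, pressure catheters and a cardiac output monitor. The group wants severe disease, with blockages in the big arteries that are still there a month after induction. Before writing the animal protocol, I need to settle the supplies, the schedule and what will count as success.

My first thought is clot, but it will dissolve. Beads travel too far out, and adding short bits of silk would probably still leave me below 40 mmHg. What I need is length: long silk stays in the main and lobar arteries, presumably tangled, and becomes coated with fibrin. I can skip carriers, drugs and ligation.

I will cut thirty 15 cm strands of sterile size 0 silk per session, expecting to use 15–30. I will ventilate the anesthetized pig on room air at normocapnia so vascular tone doesn't mislead me. A long 6 Fr sheath goes into one pulmonary artery, with its valve swapped for a Y-connector admitting a thin pressure catheter. Then I flush each strand in hard, by itself, from a 10 mL saline syringe. I should allow an hour and about 150 mL.

Sessions will be a week apart: left, right, left. On the right I must inject past the early cranial lobe branch so it stays open. I stop once mean pulmonary artery pressure (mPAP) exceeds 40, 45 and 50 mmHg, respectively. Falling output, mean systemic pressure under 60 mmHg or complete angiographic occlusion stops me sooner. Even so, I must budget for deaths from acute right ventricular failure.

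Four weeks after finishing, I am looking for mPAP around 50 mmHg, output about a third below shams and right ventricular ejection fraction around 35%. Wedge readings may be unreliable, so my resistance will be (mPAP − left ventricular end-diastolic pressure) / cardiac output, roughly 10 Wood units. I will confirm plugs by angiography and necropsy and examine the spared lobe for arteriolar medial thickening. If pressure is low, I check where the silk landed first.

The evidence is thin and 15 cm isn't proven optimal, so I will pilot this. I should also disclose that silk causes foreign-body inflammation and that the ventricle will still be compensated.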